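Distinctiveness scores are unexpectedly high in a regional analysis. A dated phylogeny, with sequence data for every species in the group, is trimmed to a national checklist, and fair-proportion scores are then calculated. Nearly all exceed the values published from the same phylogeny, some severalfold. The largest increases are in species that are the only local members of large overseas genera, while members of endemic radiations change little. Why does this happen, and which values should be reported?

The increase comes from trimming the tree before scoring. Fair proportion divides each branch equally among its descendant species, so removing overseas relatives leaves fewer to share it. A 20-million-year branch shared by 40 species gives each 0.5 million years, but a sole local representative inherits all 20. Endemic radiations keep their relatives, so only their shares of deeper branches change.

For most conservation purposes, report the global values: calculate on the complete tree, then filter the scores to the checklist. These reflect how much evolutionary history each species represents worldwide. They should also match the published values, which is your quickest check. If small differences remain, see whether the authors averaged across several trees or treated the root branch differently.

The trimmed values are valid for a different question, namely how much of the country's own evolutionary history each species represents. If that is your aim, label them as national distinctiveness and show the global scores alongside. Avoid comparing them between countries or using them in global EDGE scores, since they can make a widespread species at its range edge look irreplaceable. Remove introduced species and vagrants first, because these can top the list and alter the natives' scores.

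For setting national priorities, I'd pair global distinctiveness with threat status and the proportion of each species' range inside the country.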